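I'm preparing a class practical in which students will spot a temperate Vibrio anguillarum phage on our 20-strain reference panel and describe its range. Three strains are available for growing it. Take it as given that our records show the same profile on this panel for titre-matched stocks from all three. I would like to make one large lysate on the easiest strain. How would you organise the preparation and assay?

Grow your one lysate on the easiest strain, starting from a purified plaque. Two propagation hosts are normally advisable for these phages, since stocks from different hosts can differ severalfold in spot range, even when the hosts' annotated defence genes match. Your records, however, compare the stocks themselves, at equal titre, on this panel and from every strain you might use. They agree, so another preparation would only repeat that work.

Filter and titre the lysate, then adjust it to the concentration used in your records. For each lawn, mix 0.3 mL of culture into 4 mL of 0.4% marine broth top agar. Divide the panel among the students so that every strain is plated in triplicate, and have them apply 10 μL drops and grade the zones as clear, turbid or absent.

Provide an uninfected host lysate and a dilution series as well, so they can recognise host-derived zones and separate inhibition from plaque formation. Write the propagation strain on the tubes, and run the whole class from that batch.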